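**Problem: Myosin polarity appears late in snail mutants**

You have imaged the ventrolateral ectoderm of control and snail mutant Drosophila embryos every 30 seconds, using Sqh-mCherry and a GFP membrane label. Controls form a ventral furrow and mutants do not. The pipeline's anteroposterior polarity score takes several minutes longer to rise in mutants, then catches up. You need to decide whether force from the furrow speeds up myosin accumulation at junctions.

**Possible cause**

The furrow pulls control junctions towards the dorsoventral direction, where their myosin earns the highest score. Mutant junctions could carry just as much but lie askew. A 15° tilt costs about 13% of the score, and a 30° tilt costs half, so the delay alone cannot demonstrate slower recruitment.

**What to do**

1. Confirm equal reporter dosage and acquisition settings. Set time zero at extension onset, and verify it against the first lateral ectoderm divisions.
2. Graph cell elongation and the orientations of cells and junctions to find when the genotypes differ geometrically.
3. For each cell at each time, fit I(θ) = m + a·cos2θ + b·sin2θ, where I is mean junction intensity and θ is the junction's angle from the anteroposterior axis.
4. **Convert each fit to an amplitude, A = √(a² + b²), and only then average.** Otherwise, disordered mutant cells cancel one another and still look weak.
5. Make A and dA/dt your main readouts, with one curve per embryo. Include mean junctional density.
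6. Calculate tilt from the dorsoventral axis, δ = ½·atan2(−b, −a). Compare |δ| between genotypes and plot the projection, A·cos2δ.
7. Permute intensities within cells to see how much amplitude noise produces in each genotype, particularly in faint early frames.
8. Track length and intensity changes on dorsoventral junctions during furrowing. If stretch enriches myosin, density should climb faster than in stage-matched mutants. If it merely keeps pace, cells may be offsetting dilution.

**Reading the outcome**

A lag confined to the projection implicates alignment, whereas a lag in A supports a recruitment difference. Quote confidence intervals instead of declaring myosin insensitive to force. The evidence is limited and labs have reached different answers, so test both possibilities in your stocks.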